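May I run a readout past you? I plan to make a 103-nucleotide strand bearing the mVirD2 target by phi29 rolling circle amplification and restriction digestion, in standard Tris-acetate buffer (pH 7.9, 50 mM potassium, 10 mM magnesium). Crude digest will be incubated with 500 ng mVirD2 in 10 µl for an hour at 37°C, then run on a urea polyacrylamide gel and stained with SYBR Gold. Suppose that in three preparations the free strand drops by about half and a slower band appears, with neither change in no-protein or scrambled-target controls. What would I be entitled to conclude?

SYBR Gold reports where nucleic acid is, so your slower band shows retarded DNA without directly identifying what holds it back. The first alternative I would consider is the crude digest, which contains polymerase, restriction enzyme and probably some incompletely cut repeats. These could give slow bands or consume the strand, but they are also in your no-protein control. A nuclease arriving with mVirD2 should attack the scrambled strand too. Neither readily explains a change requiring both protein and target.

The second is tight, noncovalent binding. That complex would have to survive denaturing loading and a urea gel in substantial amounts, which is unlikely, particularly after heating in formamide. Covalent attachment through a tyrosine is VirD2's established chemistry, and your buffer supplies the magnesium it needs. Without attachment, you would expect an unchanged strand or shorter fragments, with no slower band.

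The third concerns quantity. The conjugate loses the sequence upstream of the nick, and attached protein may alter staining or gel entry, so its brightness is a poor measure of yield. Loss of the free strand, with equal loading and unsaturated imaging, largely avoids that problem.

You would be entitled to conclude that mVirD2 reacts sequence-specifically with your enzymatically made strand without prior purification, forming a denaturation-resistant product that is almost certainly the covalent conjugate. Roughly half the strand is converted under these conditions. That figure does not tell you what fraction of the protein carries DNA, or the maximum yield attainable.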